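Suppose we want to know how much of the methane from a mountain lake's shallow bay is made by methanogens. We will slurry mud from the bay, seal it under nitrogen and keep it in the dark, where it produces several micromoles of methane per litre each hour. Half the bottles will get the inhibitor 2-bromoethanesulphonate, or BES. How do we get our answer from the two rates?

If these bottles held the lake's oxygenated surface water, I would stop you before you subtracted. There, 0.5 mM BES raises net methane production about one time in three. But that rise is on the scale of nanomoles per litre per hour, and our anoxic mud makes micromoles. Even if the same stimulation occurred here, it would be far too small to change the answer. So use BES in the standard way. Subtract the inhibited rate from the control rate, divide by the control rate, and report that fraction as the methanogens' share.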